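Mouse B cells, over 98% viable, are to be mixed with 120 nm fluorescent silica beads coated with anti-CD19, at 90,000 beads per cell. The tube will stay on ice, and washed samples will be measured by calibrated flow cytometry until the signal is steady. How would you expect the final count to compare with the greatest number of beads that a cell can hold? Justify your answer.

Model answer: Dead cells bind particles indiscriminately, but at this viability they are a minor concern.

More important is that a finite stock of individually coated particles is being counted as though every one were equally able to stick. If only a few are good binders, their removal ends the reaction while barely denting the stock. The steady signal then describes the supply, and says little about the receiving surface.

The B cells could therefore stop short, and their capacity would be underestimated. With antibody-coated magnetic nanobeads on human blood cells, the first plateau can be about half the maximum although roughly 95% of beads remain free, possibly because antibody number and orientation vary. For silica beads on mouse cells this is only a suspicion, and its size cannot be predicted.

A single plateau should not be called capacity until fresh beads fail to raise it. Incubate cold for 30 minutes, pellet the cells, discard the supernatant and supply unused beads, measuring after each of up to five rounds. Treat CD19-negative cells identically and subtract their signal. If the second round adds nothing, the original count stands. Otherwise, continue until specific loading stops increasing, and report that value.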